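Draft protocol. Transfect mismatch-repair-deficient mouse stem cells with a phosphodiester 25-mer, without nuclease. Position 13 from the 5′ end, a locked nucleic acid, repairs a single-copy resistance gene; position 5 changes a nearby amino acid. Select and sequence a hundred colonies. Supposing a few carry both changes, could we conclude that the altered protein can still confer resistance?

Comments. An unselected change is travelling beside a selected one, and a break between them can leave it behind. These cells usually lose the outer 5′ change, probably to an endonuclease, unless three phosphorothioate linkages immediately follow it.

That would distort a frequency, but you ask only whether a resistant double mutant can exist. Trimming cannot create one, and with one gene copy, no second allele supplies resistance. The conclusion would hold, so keep the ordinary backbone.

1. Transfect, select and sequence as drafted.
2. Subclone the double mutants and confirm the gene's sequence.
3. Confirm their growth in drug beside parental cells.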